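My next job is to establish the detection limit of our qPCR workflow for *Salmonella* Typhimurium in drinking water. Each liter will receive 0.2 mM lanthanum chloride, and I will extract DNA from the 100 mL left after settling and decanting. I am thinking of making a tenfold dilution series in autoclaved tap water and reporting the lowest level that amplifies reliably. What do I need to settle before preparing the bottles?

That limit could be far too optimistic, because lanthanum can capture well in autoclaved water yet give no enrichment in ordinary tap water. I'll first spike non-autoclaved liters with 10⁶ CFU and flocculate duplicates with and without 20 mM sodium bicarbonate, added before the lanthanum. For both fractions, I'll multiply qPCR concentration by volume, then calculate the floc's share. Bicarbonate should give a quarter to a half for *Salmonella*, though less predictably at low counts. If it clearly lifts a share near 10%, I'll adopt it. Either way, my dilution series goes into non-autoclaved water.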